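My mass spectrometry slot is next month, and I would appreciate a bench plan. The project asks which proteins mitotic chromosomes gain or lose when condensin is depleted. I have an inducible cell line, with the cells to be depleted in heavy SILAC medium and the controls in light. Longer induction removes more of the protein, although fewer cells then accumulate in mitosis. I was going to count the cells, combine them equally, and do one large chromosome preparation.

Make two sets of preparations and combine them by DNA content at the end. Condensin depletion appears to leave chromosomes too delicate to come through isolation efficiently. In one large preparation you could recover only about half as many from the depleted cells, making even their histones look reduced. Do not rely on fixing that in the spreadsheet. Doubling all ratios restores the histones, but may also double contaminants that were never reduced.

First, settle the induction time. Aim to retain about 80% mitotic cells, since nuclei contaminate preparations from poorer arrests. Some remaining condensin is an acceptable price.

Second, expand the induced culture to cover its losses. Isolate its chromosomes and the control chromosomes side by side with the same buffers and spins. Do this about three times and pool within each condition to smooth out handling differences.

Third, read both pools with PicoGreen, diluting into the linear range. Hold off on SDS sample buffer until you have the readings.

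Fourth, take equal DNA masses, using volume = target mass/concentration, with a target the smaller pool can meet. For example, 10 µg requires 100 µL of a pool at 100 ng/µL and 200 µL of one at 50 ng/µL. From here on they share a tube.

Fifth, inspect the raw core histone ratios, which should all be about one. Remove the remaining mixing error with log2(R_protein/R_H4). Your depleted cells are heavy, so R is heavy/light. Condensin subunits should stand out as reduced. Persistently unequal histones call for another DNA assay and consideration of real histone loss before you use H4.

The fragility explanation is indirect and drawn from one cell line. You can test it by looking for less DNA per mitotic cell with preserved nucleosome spacing after micrococcal nuclease digestion. Leave time to repeat small changes in independent pools, since each isolation now has its own errors, and to image your main hits in intact cells, since the lost chromosomes go unmeasured.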